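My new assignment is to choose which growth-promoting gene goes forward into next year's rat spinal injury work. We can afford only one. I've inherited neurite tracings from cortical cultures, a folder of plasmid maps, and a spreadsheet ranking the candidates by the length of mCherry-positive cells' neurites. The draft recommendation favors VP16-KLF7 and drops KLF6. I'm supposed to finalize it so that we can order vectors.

Before I sign off, I need to open those maps. If the candidates were cloned upstream of 2A-mCherry, the ranking partly reflects how well each tolerates that position. VP16-KLF7 copes with it, but KLF6 can be stripped of most of its effect. Their kinship is no protection, and I might be discarding a good gene.

Could a blot settle it? No, because a band at the right size doesn't measure function. Nobody knows whether the trouble is the leftover peptide, incomplete separation or weaker expression. A tagged negative needs a fresh growth assay.

First, I'll put plain wildtype KLF6 into a CMV vector, retaining the stop codon and adding no VP16. The same backbone carrying EBFP gives me a baseline.

Second, I'll label cells using a separate EGFP plasmid, one part to four parts of whichever construct I'm testing, with matched DNA totals. A few green cells will lack KLF6, but sacrificing up to a tenth of the signal beats sacrificing perhaps two thirds. I'll immunostain for KLF6 and adjust the proportions if too many miss out.

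Third, I'll use pups about seven days old, since younger neurons already grow well and may show little benefit. The inherited KLF6 and VP16-KLF7 constructs will run in the same preparations.

Fourth, I'll fix at two to three days and trace βIII-tubulin in a minimum of 200 green neurons per condition. My comparisons will use culture means from at least three litters.

Then I can redo the ranking using untagged KLF6. If it wins and the animal work needs a built-in reporter, I'll calculate (linked − control)/(untagged − control) from mean lengths and approve that design only if the answer is close to one.

I can't simply scale up the old KLF6 number, because the penalty is only roughly known from sparse evidence. Nor can I assume that IRES or reporter-first versions escape it. The order waits until I've checked.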